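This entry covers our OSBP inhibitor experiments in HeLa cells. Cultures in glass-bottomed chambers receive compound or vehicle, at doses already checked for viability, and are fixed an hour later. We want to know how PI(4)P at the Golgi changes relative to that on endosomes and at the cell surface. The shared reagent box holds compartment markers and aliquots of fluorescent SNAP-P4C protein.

1. Process all chambers alike. The digitonin/saponin split serves antibodies, and here it would only sacrifice within-cell comparisons.
2. Fix for 20 minutes in prewarmed 4% paraformaldehyde/0.2% glutaraldehyde to preserve membranes, then quench.
3. Stain on ice for 45–60 minutes with 500 nM probe in 0.5% saponin and 5% BSA, because this reveals surface, Golgi and endosomal pools together.
4. Wash cold and post-fix in 2% paraformaldehyde to retain the probe.
5. Measure all three marked compartments per cell. Include PI4-kinase inhibitor controls, since validation remains largely qualitative.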